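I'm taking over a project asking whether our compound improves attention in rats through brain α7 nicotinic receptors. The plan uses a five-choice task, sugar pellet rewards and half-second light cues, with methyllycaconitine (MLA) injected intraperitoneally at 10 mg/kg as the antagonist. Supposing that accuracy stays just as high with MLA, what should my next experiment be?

Before hunting for another receptor, I should ask how much of the dose ends up where it's needed. A target can seem immune simply because it is walled off. Hepatitis E particles wrapped in membrane escape antibodies that neutralise them once they are unwrapped, so good sera get scored as negative.

For me, the wrapping would be the blood–brain barrier and the thwarted antibody would be MLA. Our compound could keep working through unblocked receptors while I declared them unnecessary.

So I'd record that outcome as inconclusive. In mice, this MLA dose may cover only about 16% of brain α7 receptors. The literature is mixed, and I can only suspect the same in rats, so my next experiment is an occupancy measurement. I'll compare forebrain radioligand binding after vehicle, MLA and NS-6740, with about four rats per dose and the task's timing. NS-6740 reaches about 98% in mice at 10 mg/kg subcutaneously. If it nearly saturates here, blocks a known α7 agonist and leaves baseline accuracy alone, I'll rerun the task with it.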